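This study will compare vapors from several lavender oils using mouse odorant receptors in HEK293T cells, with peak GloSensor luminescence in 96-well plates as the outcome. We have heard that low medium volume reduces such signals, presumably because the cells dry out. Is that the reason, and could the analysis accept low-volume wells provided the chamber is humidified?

With consensus OR5A2 and OR9Q2, reducing the medium from 50 to 20 µL removes around two thirds of the vapor peak. The reason is unsettled: drying is one possibility, and loss of reporter substrate, which humidity would not fix, is another. We will therefore take the inexpensive precaution of using 50 µL for our mouse receptors, in sample and blank wells alike. Peaks will be calculated after subtracting time-matched blanks. Wells with a recorded filling error will be repeated, and only those run at 50 µL will enter the comparison of oils.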